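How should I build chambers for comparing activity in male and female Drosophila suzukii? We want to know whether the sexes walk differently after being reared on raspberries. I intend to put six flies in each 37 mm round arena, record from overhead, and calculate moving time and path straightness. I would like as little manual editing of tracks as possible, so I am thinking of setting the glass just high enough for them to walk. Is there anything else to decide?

Most people lower the glass to prevent overlaps and identity swaps, then assume that equal chambers make a fair comparison. The flaw is that a lid can affect the sexes unequally. Young, mated w1118 D. melanogaster, in single-sex groups of six in arenas like yours, walk less straight and spend longer moving centrally under 2 mm than under 3 mm. Relative to ordinary variation, the locomotor shift in females is about one and a half times that in males. Whether suzukii responds alike is an open question, so take the precaution.

1. Start with 3 mm of internal height for both sexes. Don't assume that 2.5 mm is harmless or that 3 mm is distortion-free. Don't rely on size matching either, since females' greater size may or may not be responsible.

2. Put only one sex, genotype and treatment in each arena.

3. Average each metric across the six flies, and enter one value per video in your statistics. This is what saves the editing, because exchanging labels within a group leaves its average largely intact. You give up individual results, and should spot-check any measure of who meets whom.

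4. Report the band within 3 mm of the wall separately from the centre. An arena-wide figure can mask changes in males' central moving time and spacing.

5. If you must go below 3 mm, record both sexes at your height and at 3 mm in three independent runs. Match everything else, calibrate each scale, and hand-correct a few videos per height to look for tracking errors. Compare straightness, central moving time and your main metric in raw units.

6. Read that comparison using confidence intervals. If they are wide, add videos. If they exclude important changes, keep your height, remembering that agreement doesn't show either height to be neutral. If behaviour or the sex gap changes, you have detected a problem without identifying its cause, and you should run the experiment at 3 mm.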